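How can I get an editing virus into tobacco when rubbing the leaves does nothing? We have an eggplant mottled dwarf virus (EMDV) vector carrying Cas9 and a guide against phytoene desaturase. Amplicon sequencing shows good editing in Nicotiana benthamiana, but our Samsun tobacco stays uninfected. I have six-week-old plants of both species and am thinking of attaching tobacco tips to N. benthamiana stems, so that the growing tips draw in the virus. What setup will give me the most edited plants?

**Best answer:** Turn that graft upside down. A growing tip ought to import virus through the phloem, but tobacco edits roughly three times better as the rootstock, probably because it becomes more extensively infected. The evidence is limited, so include a few reverse grafts if you want to check your guide.

Under insect-proof containment, decapitate the tobacco, keeping several leaves and their buds. Split the stem about 1 cm, insert a wedge-cut healthy N. benthamiana shoot, and wrap it. Heal for seven days at 27°C and 80% humidity in continuous light, then grow at 25°C with 16-hour days. Only after healing, rub fresh infected sap onto two scion leaves and rinse.

Tobacco symptoms should appear about four weeks later. Wait another week, then sequence both homeologs in young, symptomatic side-shoot leaves and regenerate from the most edited ones.

Expect the edited fraction of plants to be about half the leaf indel frequency, apparently because infected cells regenerate poorly. Genotype green shoots as well as white ones, and test for virus by RT-PCR.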